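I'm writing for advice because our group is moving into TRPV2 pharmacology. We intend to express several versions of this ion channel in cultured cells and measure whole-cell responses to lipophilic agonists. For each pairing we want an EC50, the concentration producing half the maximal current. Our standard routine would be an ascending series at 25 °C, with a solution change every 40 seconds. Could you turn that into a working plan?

Before collecting curves, find out whether 40 seconds is long enough for each pairing. In HEK293T cells expressing rat TRPV2, a preliminary heating, called priming, greatly increases currents evoked by the cannabinoid C16. Even so, they are nowhere near steady after minutes at 25 °C. For that pairing, prime and then record at 42 °C. How widely the slowness extends is an open question, but wherever it occurs, your routine would underestimate currents and could distort the EC50.

For the other pairings, proceed as follows.

1. Use calcium-free solutions with 5 mM EGTA outside and 10 mM inside. Take only one cell from each coverslip, since neighbors can be heated too.
2. Compare agonist responses with and without priming. To prime, hold at −70 mV without agonist and heat from 25 to about 60 °C at 5 °C/s. Do it once, because repeated heating reduces currents in at least one mutant. Keep priming only where it increases the response.
3. In a few cells treated that way, apply a low and the top concentration at 25 °C for two to three minutes each. Run vehicle as well.
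4. Stay at 25 °C if both currents are measurable and level within 40 seconds. Otherwise repeat at 42 °C, and adopt it if measurable currents level off on a stable baseline.
5. For the full series, hold at 0 mV and ramp from −100 to +100 mV at 0.4 V/s once per second. Record the baseline at the chosen temperature, then confirm a plateau at every concentration. Treat vehicle and untransfected controls identically.
6. Subtract the baseline and fit I = Imax/[1 + (EC50/c)ⁿ] at each voltage extreme, with c as concentration, Imax as maximal current and n as the Hill coefficient.

Where currents keep rising even when warm, check compound delivery and report fixed-time responses. Where the curve stays steep at the highest soluble dose, call the EC50 unresolved. For the rest, report an apparent EC50 with its temperature and heating history.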